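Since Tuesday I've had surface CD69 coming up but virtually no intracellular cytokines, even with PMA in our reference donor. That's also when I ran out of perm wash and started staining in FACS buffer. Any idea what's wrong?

It's almost certainly the FACS buffer. Saponin permeabilisation is reversible, so without it the cytokine antibodies can't get in, while surface CD69 stains normally.

Borrow some perm wash, or make 0.1% saponin in PBS with 0.5 to 1% BSA. After fixing, permeabilise for 15 minutes, stain for 30 minutes and wash twice, all in that buffer. Use FACS buffer only for the final resuspension.

To confirm, split PMA/ionomycin-stimulated reference cells between the two buffers. If both stay blank, check that brefeldin A or monensin went in, then try fresh ionomycin, since PMA alone will raise CD69. Any fixed cells left since Tuesday are worth restaining in perm wash, as the cytokines should still be inside.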